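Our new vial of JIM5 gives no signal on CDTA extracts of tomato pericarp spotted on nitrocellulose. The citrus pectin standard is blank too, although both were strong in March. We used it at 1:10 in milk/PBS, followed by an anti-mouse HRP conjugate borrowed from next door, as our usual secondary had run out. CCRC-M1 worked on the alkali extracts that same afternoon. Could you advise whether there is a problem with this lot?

The lot is probably fine, and the borrowed secondary is the likely culprit. JIM5 is a rat monoclonal, whereas CCRC-M1 is a mouse antibody. An anti-mouse conjugate may recognise rat antibodies poorly or not at all, especially if it is cross-adsorbed. That explains both the blank standard and the successful CCRC-M1 blot.

Repeat with anti-rat IgG HRP, starting at about 1:1,000 or the dilution you used in March, and keep JIM5 at 1:10. If you still have the blank membrane, try washing, reblocking and reprobing it alongside a fresh one. Keep azide out of the secondary buffer, since it inhibits HRP.

For a quick check, spot 1 µl of citrus pectin at 1, 0.1 and 0.01 mg/ml on a strip, add a separate spot of neat JIM5, and let everything dry before blocking and probing. If the pectin lights up, you are back in business. If even the antibody spot is blank, check the secondary and substrate with another rat primary.

If only the antibody spot develops, try fresh pectin with a low degree of esterification, as JIM5 prefers partially esterified homogalacturonan, and compare with any remaining old JIM5. Should the new vial still fail, send the supplier the lot number and images and ask for a replacement.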